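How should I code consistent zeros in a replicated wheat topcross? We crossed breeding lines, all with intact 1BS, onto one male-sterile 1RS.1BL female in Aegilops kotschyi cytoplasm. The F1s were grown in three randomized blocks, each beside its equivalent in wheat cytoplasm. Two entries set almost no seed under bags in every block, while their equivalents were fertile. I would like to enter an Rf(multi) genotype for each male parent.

An F1 in kotschyi cytoplasm can be almost sterile while carrying a fully functional Rf(multi). Your blocks repeat the same genotype, and your fertile equivalents only implicate the cytoplasm, so code both parents as undetermined.

Pollinate the F1s with the 1RS.1BL maintainer, identify offspring with one intact 1B, and compare their bagged seed set with a single-dose restorer. Around 2 seeds per spikelet means the allele works. Recovery is likeliest, though the evidence is sparse. Assign a nonrestoring genotype only if further backcrosses and a second tester also give sterility.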